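One measurement cannot separate things that happen to agree in the property measured, and the mixture usually takes the name of whatever was expected.

An antibody fragment purified from bovine plasma, for example, can leave a size-exclusion column as one symmetrical peak. Bovine light chains of similar size travel inside that peak, so purity is overstated until the fractions are examined on high-resolution gels.

Likewise, a reverse transcriptase's jumps from one template to a second are often counted by product length. The enzyme also jumps to other copies of the first template, making products equally long. Only the share containing the second template, found by sequencing, should count.

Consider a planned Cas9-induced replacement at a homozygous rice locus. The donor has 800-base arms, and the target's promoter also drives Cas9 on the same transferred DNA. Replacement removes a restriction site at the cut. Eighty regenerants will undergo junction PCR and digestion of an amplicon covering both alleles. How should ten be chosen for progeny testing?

The tempting signature, a correct junction with half digestion, has several possible sources. Donor copies can recombine to join promoter and replacement sequence, then integrate at random, while mutation or chimerism supplies the uncut half. Such plants would pass for heterozygotes, as light chains pass for product. Unlike the transcriptase products, however, these junctions may match even in sequence, so inheritance must distinguish them.

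Limited experience in barley suggests a better ranking, which remains a suspicion in rice. Advance fully resistant plants with a junction of any size, because loss of both sites probably indicates cutting strong enough to produce heritable replacement. An oversized junction can be genuine targeting with one end-joined side. Fill leftover places with half-cut plants. Since end joining alone can also destroy both sites, genotype twelve selfed offspring per candidate, seeking those with the junction and no original allele, and confirm both ends by blotting and long-range PCR.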